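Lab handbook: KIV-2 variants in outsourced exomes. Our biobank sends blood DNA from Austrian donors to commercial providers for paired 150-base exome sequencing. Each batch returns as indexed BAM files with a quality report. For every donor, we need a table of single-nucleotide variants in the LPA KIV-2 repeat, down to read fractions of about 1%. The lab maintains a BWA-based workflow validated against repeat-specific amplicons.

1. Compare the headers with our validated aligner, version, options and reference. Even supposedly equivalent aligners may divide reads differently between KIV-2 and its neighbors.
2. Unless everything matches, obtain raw reads, or group the entire BAM by name and convert it to paired FASTQ. Remap everything to the whole genome with our pipeline. This step matters most, because later realignment neither recovers missed reads nor removes intruders. Skip it only if a subset processed both ways gives matching calls.
3. Count LPA reads with the motif spanning T at KIV-3 exon 1 position 86. Counts above the mean plus two standard deviations of comparably sequenced known noncarriers predict KIV-2B carriage, imperfectly and with support only in Europeans.
4. Extract within strict repeat boundaries, keeping multimappers. For predicted noncarriers, omit the first-exon region of the KIV-2B unit, the third copy in transcription direction, because it attracts foreign reads.
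5. Realign to one unit and call variants.
6. Check a subset against amplicons by provider and subtype, using F1 = 2TP/(2TP + FP + FN). Earlier accuracy may not transfer.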